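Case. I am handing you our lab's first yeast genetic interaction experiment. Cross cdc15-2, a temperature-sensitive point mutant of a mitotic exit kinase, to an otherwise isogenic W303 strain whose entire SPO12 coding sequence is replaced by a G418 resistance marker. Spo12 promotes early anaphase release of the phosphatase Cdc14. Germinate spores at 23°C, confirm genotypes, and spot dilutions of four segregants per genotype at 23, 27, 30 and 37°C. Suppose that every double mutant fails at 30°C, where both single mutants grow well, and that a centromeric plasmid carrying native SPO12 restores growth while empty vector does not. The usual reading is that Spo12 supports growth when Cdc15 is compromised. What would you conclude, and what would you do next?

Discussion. The question is whether anything other than loss of Spo12 could explain failure of the double mutants at 30°C.

An unrelated mutation segregating in the cross is the first candidate. An unlinked variant would be unlikely to accompany all four double mutants while sparing the singles, and the parents are otherwise isogenic. A variant tightly linked to the deletion could follow that pattern, but supplying SPO12 should not correct it. The same reasoning covers disturbance of a neighbouring gene by the resistance cassette, since the cassette is still in place in the rescued cells. Empty vector excludes an effect of the backbone or selective medium.

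Dosage deserves a closer look, because extra SPO12 is known to suppress mitotic exit mutants, a point of yeast knowledge that does not follow from these data. Centromeric plasmids can exceed one copy per cell, so rescue might in principle mask some other defect. However, the cdc15-2 single mutant already grows well with its one chromosomal copy. That explanation would need both a hidden linked defect and fortuitous suppression, with no evidence for either.

Two sick strains might also simply add up to a dead one. Both singles grow well at 30°C, though, so complete failure far exceeds their combined defects. Suppressors selected during germination at 23°C would tend to hide the interaction and make segregants disagree, whereas here all four fail. The 37°C plate says little about the interaction, since cdc15-2 alone should arrest there.

None of these alternatives survives, and the usual reading can be accepted with high confidence: Spo12 supports growth when Cdc15 is compromised. This fits early Cdc14 release becoming important when the mitotic exit network is weak, although growth alone does not demonstrate that mechanism.

The genetic result needs no further controls. The next experiment is to release synchronised cultures of the four genotypes at 30°C and follow spindles and Cdc14 localisation. The prediction is that double mutants will stall in late anaphase with long spindles and largely nucleolar Cdc14, while both singles complete mitosis.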